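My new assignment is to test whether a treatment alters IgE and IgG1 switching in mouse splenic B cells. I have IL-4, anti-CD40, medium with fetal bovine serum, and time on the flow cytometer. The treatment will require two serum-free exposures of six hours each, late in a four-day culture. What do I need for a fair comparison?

Twelve hours in total sounds harmless, but it will cost me IgE-positive cells, because serum carries the glucocorticoid activity that supports their switching. IgG1 will stay close to normal and give me no warning. With controls left in serum, I could mistake that loss for a treatment effect.

Each exposure therefore needs 2% B-27 if the treatment tolerates protein, or 100 ng/mL corticosterone or dexamethasone if it doesn't. I'll prepare one supplemented medium containing both stimuli and take treated and control wells through it together.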